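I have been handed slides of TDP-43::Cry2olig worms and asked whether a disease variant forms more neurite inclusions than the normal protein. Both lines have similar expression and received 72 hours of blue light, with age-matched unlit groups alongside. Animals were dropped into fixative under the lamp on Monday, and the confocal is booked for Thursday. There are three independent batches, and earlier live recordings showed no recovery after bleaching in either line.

Does the wait until Thursday matter? It would if these were living worms sitting in darkness. Such inclusions can look immobile for six hours and still dissolve at about twelve, with signal returning to a nuclear pattern. That behavior is not consistent across labs, so for a live experiment with a delay I would check each line's lifetime myself.

These animals were fixed under the lamp, though. They had no time alive in the dark, and the slides preserve the state at the end of induction. I can go straight to counting.

I will have someone code the slides, then collect stacks from the same identified neurons with identical settings. I will apply one size and intensity threshold and count along the first 20 micrometers of each neurite. After averaging within each worm, I will compare the light-induced increase between genotypes, using their unlit groups as baselines and accounting for batch.

I will report the difference with its confidence interval as inclusion burden after 72 hours of illumination.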